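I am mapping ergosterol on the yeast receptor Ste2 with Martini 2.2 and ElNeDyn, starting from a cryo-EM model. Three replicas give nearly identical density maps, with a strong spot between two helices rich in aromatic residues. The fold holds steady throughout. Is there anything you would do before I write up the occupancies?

Check those aromatics first. ElNeDyn secures the backbone, so a ring can swing into the lipid and create or erase a spot in every replica. Plot each ring's distance to a core backbone bead against its value in the bead-mapped cryo-EM model. If one stays outward while structures and atomistic simulations keep it inward, restart from the inward pose and restrain that distance through equilibration and production. Tune the restraint to orientation alone, and report occupancies with and without it. Evidence comes from one transporter family, so your receptor may be unaffected.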